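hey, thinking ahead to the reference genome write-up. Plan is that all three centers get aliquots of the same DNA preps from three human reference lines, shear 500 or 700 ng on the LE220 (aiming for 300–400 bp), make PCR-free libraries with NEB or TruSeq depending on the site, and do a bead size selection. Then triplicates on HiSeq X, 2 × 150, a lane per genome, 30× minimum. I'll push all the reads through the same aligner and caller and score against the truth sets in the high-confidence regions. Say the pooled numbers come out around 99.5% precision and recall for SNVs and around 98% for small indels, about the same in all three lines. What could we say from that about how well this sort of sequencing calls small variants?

The one thing I'd weigh before pooling is whether the different kits, inputs and insert sizes could make the sites perform differently. For that to matter, they'd have to change which bases get enough well-mapped reads. But both kits are PCR-free, 500 and 700 ng are both ample, and everyone shares the DNA, instrument model and pipeline. Modest insert size shifts mainly affect read overlap and mapping in repeats, which should move few calls at 30× in high-confidence regions. The numbers also limit what pooling could hide: with equal contributions and 99.5% overall, no site could be below about 98.5% for SNVs, and I'd expect them to be much closer than that.

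So we could say that PCR-free 2 × 150 HiSeq X sequencing at 30× or more, with this pipeline, calls small variants very accurately in high-confidence regions, consistently across three genomes. Roughly 1 in 200 true SNVs is missed and 1 in 200 SNV calls is false, while for small indels both figures are about 1 in 50.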